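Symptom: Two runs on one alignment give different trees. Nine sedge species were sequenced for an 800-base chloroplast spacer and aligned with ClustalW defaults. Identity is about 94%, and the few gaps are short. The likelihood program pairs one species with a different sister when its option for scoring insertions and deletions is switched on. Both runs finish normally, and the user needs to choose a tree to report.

Likely cause: ClustalW can pack unrelated bases into one column, which an indel model must then interpret as related. This can cancel the model's entire topological benefit and leave it a few percent behind. High identity and sparse gaps offer no assurance, since misalignment may hardly alter either figure.

Remedy: Report the topology obtained with gaps as missing, and flag the disputed pairing as uncertain. If you need relative branch lengths, consider the indel run separately, because its normalized branch score distance can remain roughly a tenth lower. Look at gap lengths first, as gaps of three bases or more can undo that benefit.

Check: The expected topological margin is small and rests on limited simulations, so test it locally.

1. Simulate families on known trees, remove the gaps, and realign with your settings, matching your identity and gap content after realignment.
2. Run both treatments on the true and realigned versions.
3. From the rates of correct topologies, calculate 100 × (indel − missing) / max(indel, missing), and bootstrap over trees.
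4. Let the realigned result decide.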